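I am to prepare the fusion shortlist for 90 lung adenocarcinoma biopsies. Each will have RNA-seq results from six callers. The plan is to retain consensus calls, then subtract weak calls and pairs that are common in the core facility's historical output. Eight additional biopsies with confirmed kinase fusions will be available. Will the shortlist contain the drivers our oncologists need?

It might not. Subtracting historically common pairs can erase a real fusion that several callers found. The evidence is limited to EML4-ALK in a synthetic control, so I can't assume a loss rate for biopsies.

I'll waive filtering for known pathogenic pairs backed by at least two callers. Because that leaves other drivers unguarded, I'll compare the eight positives with no filters, all filters, and filters plus the waiver, looking up which rule caused each disappearance. The historical subtraction stays only alongside the waiver.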